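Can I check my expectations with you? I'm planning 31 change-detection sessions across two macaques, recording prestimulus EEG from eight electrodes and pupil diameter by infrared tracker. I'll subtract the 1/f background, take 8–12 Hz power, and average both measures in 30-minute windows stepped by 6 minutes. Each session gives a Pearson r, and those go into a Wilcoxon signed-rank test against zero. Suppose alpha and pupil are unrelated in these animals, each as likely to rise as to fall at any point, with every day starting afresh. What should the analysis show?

Let's follow the two signals into one session's r. Neighbouring windows share 80% of their data, so a three-hour session, for example, gives 26 points but only six non-overlapping windows. Slow drift reduces the independent information further. We could easily get correlations of +0.5 or −0.5 by chance, and ordinary within-session p-values would be far too optimistic.

But we carry only r into the next step. With independent signals that are equally likely to rise or fall, any pupil trace is as probable as its mirror image, which gives the opposite correlation. Smoothing therefore widens the distribution while leaving it symmetric about zero. Since each day starts afresh, we have 31 independent, symmetric values, which is what the signed-rank test needs.

Could anything favour one sign? A recurring time-on-task trend could, such as alpha rising while the pupil shrinks every day, but your supposition excludes that. Blinks or eyelid droop could affect both measurements, although they would need to shift half-hour averages consistently, and nothing here suggests that. Subtracting the 1/f background uses only the EEG, so it introduces no link to the pupil.

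We should see widely scattered session correlations, some impressively large, centred near zero. If their standard deviation is roughly 0.4 to 0.5, the mean will usually lie within about 0.15 to 0.2 of zero. The Wilcoxon test should be nonsignificant about 95% of the time at a 0.05 threshold, so the analysis is valid under your assumptions.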